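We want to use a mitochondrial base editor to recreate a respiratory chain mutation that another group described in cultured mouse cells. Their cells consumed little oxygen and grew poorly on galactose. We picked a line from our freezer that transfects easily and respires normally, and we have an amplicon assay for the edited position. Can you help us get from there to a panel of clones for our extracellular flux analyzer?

Hold off on committing to that line until you have compared its mtDNA with theirs. An editor installs your change in whatever mitochondrial genome is already present, and the reported defect may need another variant that does nothing alone. Normal respiration and a correct amplicon would both miss this. In flies, the heat lethality of CoI T300I requires CoIII leucine 109 and disappears with proline. That establishes one interacting pair, so you must test whether your allele behaves similarly.

Obtain the original mutant's full mtDNA coding sequence, or its parent's, and sequence your actual cultures. Edit their parental line if possible. Otherwise, take the closest mitochondrial match that has any known required variant.

Sequence the resulting clones to check the background and detect unintended edits. Match the original mutation load, and retain unedited clones from the same parent as controls. Measure oxygen consumption in a few clones before building the panel.

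If they respire normally, remake the edit in the original mtDNA background before disputing the report. Compare mitochondrial backgrounds under a common nucleus, because nuclear differences could also matter.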